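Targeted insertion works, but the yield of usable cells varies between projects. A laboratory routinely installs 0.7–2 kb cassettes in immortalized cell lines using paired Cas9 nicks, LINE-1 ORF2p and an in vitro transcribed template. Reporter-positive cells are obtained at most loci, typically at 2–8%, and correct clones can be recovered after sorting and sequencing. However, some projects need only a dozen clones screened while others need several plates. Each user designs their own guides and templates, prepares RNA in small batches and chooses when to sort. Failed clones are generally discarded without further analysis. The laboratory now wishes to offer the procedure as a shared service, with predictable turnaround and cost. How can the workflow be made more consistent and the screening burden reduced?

I would centralize design and RNA production, then test each sorted pool before cloning. Since 2–8% is ample for sorting, the screening burden depends mainly on what fraction of positive cells is correct.

Start by sequencing both junction PCRs from 20–30 failed clones from a few easy and difficult projects, and add a spanning PCR and cassette copy number. These distinguish the main causes, in my order of suspicion:

- Faulty first-strand junctions still allow reporter expression, so they survive sorting. ORF2p favors poly(A) and tolerates mismatched primers, so it can apparently start on the tail instead of the primer binding site. Look for extra template sequence, an A/T run or a duplicated site. Lengthen short, prime editing style sites to about 30 nt, since much longer ones can reduce efficiency. Recheck both junctions, and try other guides if errors persist.
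- Truncated inserts typically lose the junction at the template's 5′ end, which is copied last. Improve RNA integrity, try another guide pair, and place something essential for reporter expression at that end.
- Off-target insertions give cassette copies without the target junctions. Use endonuclease-dead ORF2p and, where possible, a promoterless reporter.
- Transient expression gives positives with no cassette. Sort at a fixed time, around days 10–14, once a control without ORF2p has gone dark.

Provide one template backbone with an encoded poly(A) tail, start both binding sites near 30 nt, and pilot two or three guide pairs per locus after sequencing it in the user's cells. Make shared mRNAs in large lots with single-use aliquots, and check every RNA for integrity and double-stranded contaminants. Fix the passage range and delivery settings, and include a proven control edit in each run.

Measure both junctions by ddPCR in the sorted pool, sequence each for its indel-free fraction, and confirm structure with long amplicon reads. Use the estimated correct fraction to set the screen size, allowing for ploidy and cloning survival. For a 95% chance of at least one correct clone, you need 5 clones at 50%, 14 at 20% and 59 at 5%. Roughly double that for backups. Below about 10%, redesign, and after one failed redesign offer conventional HDR.

Freeze some of each pool so that recloning needs no new transfection. Quote the pilot and cloning separately, allowing roughly 8–12 weeks overall, and refine prices after the first ten projects.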